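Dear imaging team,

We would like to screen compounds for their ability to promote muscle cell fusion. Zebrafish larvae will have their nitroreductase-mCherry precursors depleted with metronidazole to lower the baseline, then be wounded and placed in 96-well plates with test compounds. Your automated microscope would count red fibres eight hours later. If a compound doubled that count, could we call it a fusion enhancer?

Dear colleagues,

Your readout relies on a tracer whose carriers have just been killed. Tracers often outlast cells and collect somewhere new. In PET cell tracking, radioactive metal from dead cells builds up in bone, where it gives the impression that living cells have arrived.

Your depleted precursors could similarly supply label to damaged fibres. A compound that worsened fibre damage might then rank as a hit while doing nothing for fusion.

So a doubling would not justify the name. Following ablation, a wound can rapidly and temporarily redden existing fibres, probably because they admit released mCherry. No precursor need ever have joined them.

Please book imaging of the same myotomes before wounding, at eight hours and daily for three days, including larvae given no metronidazole. We will exclude and report previously red and transiently red fibres. Rank compounds on persistent label gained from about one to two days, and confirm hits by filming at ten-minute intervals for mononucleate cells merging with fibres.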